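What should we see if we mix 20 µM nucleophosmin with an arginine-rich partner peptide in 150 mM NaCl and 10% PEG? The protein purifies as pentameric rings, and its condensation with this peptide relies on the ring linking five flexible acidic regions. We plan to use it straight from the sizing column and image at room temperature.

A ready-made ring going into crowder can be a reason to hesitate. With bacterial ESCRT-III barrels, assembly probably buries the segments that support condensation, and one gets aggregates unless the subunits are released first.

For that to happen, assembly must work against the contacts that make droplets. In your system it provides them, by joining several flexible binding regions so that peptides can bridge the rings into a network. Breaking the pentamer would undermine that network.

Go ahead with the protein as purified, and expect round droplets at a suitable peptide ratio. Run a short peptide titration, image after about fifteen minutes, and watch for fusion to judge fluidity.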